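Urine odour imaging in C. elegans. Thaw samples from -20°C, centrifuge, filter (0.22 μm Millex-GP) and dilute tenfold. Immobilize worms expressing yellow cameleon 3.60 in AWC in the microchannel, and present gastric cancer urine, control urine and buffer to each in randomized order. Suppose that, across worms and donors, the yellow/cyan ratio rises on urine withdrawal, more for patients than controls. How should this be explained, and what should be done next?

Let's start with the cell. AWC is suppressed by odour and activates when the odour is removed. Calcium increases cameleon FRET, so a rising yellow/cyan ratio on withdrawal is the response we expect.

Now suppose our conclusion proved wrong despite clean controls. Buffer catches flow and switching artefacts, randomized order handles adaptation, and both groups share the same freezing and filtration. What those controls can't see is how the donors differed at collection. More concentrated patient urine, or medication or diet, could give a larger response without any tumour odour. That would need a consistent group difference, since ordinary variation between donors mostly adds scatter, and nothing here points to one. It limits our claim about the source of the odour without undermining the neuronal result.

We should read this as an AWC odour-off response, with patient urine providing a stronger stimulus, probably through different amounts or kinds of volatiles. Next we should confirm it in new donors matched for creatinine and collection conditions, before treatment and including benign gastric disease. We can then test whether AWC ablation removes attraction to the urine, and use GC-MS and fractionation to find the active compounds.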